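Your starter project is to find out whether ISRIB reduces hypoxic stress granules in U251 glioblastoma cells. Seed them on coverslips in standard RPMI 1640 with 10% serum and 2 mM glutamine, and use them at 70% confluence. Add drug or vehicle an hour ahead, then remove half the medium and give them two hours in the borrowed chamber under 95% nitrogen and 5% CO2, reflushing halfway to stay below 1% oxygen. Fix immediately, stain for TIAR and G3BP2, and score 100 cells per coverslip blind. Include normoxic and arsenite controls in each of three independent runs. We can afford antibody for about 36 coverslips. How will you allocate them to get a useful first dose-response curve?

Thirty-six coverslips give me twelve per run, so I want to be reasonably sure there will be granules to inhibit. My first worry is oxygen lingering in the medium. With half removed, the depth should be 1 to 2 mm, which gives a diffusion time constant of roughly two to ten minutes. The cells should therefore be hypoxic within about half an hour, and the reflush helps clear oxygen released by the plastic. Removing medium leaves the ISRIB concentration unchanged, and two hours is too short to exhaust the remaining glucose or glutamine. Granules can dissolve on reoxygenation, but immediate fixation covers that.

I can't be certain how strongly these cells will respond, though the first run will tell me as much as a separate pilot would. If 40% form granules, counting 100 cells gives a sampling error of about five percentage points, enough to see a halving. Differences between runs will probably be larger, so more doses repeated in every run will teach me more than duplicates of a few. Hypoxic vehicle is the exception, because every comparison rests on it.

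ISRIB usually acts between a few and a few tens of nanomolar, so roughly threefold steps around that range should catch both the slope and the plateau. It loses effect when eIF2α phosphorylation is very high, so I would treat arsenite as a check on granule formation and staining, without requiring ISRIB to reverse it.

I'll run the protocol as written. Each run gets two hypoxic vehicle coverslips, six hypoxic coverslips at 1, 3, 10, 30, 100 and 300 nM ISRIB, a normoxic pair with vehicle or 300 nM, and an arsenite pair with vehicle or 300 nM, all at equal DMSO. I'll fit the percentage of cells with granules positive for both markers against dose, treating the three runs as my replicates.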